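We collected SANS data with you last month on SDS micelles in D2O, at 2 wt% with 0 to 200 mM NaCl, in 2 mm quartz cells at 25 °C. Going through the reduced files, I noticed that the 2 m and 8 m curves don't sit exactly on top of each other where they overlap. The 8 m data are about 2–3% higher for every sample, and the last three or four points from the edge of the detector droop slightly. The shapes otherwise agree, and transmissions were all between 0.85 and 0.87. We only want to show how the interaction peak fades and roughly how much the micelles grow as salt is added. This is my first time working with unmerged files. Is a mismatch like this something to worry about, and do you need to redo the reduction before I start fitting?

No, there's nothing to worry about, and the reduction doesn't need redoing. A constant 2–3% offset is within normal calibration differences between detector settings, and a slight droop at the detector edge is common.

Trim the drooping points, multiply the 8 m data by about 0.975 (the same factor for every sample), and merge, keeping the q resolution column. That scaling won't move the peak or affect your size trend.

For fitting, try an ellipsoid with the Hayter-Penfold structure factor in SasView. Start with the salt-free sample, fix the temperature and salt concentration, and use each result to start the next. As the peak fades, charge becomes poorly determined, so hold the short radius and volume fraction fixed and follow growth through the long radius.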